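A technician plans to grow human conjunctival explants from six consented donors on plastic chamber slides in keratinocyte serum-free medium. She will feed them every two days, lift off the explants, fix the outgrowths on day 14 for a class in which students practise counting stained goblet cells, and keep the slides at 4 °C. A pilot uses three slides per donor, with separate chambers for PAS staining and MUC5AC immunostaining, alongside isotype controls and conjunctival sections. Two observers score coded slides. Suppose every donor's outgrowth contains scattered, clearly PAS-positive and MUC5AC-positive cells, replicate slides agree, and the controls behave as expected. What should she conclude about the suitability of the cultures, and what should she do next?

The main doubt about this method is whether it produces goblet cells at all. Keratinocyte serum-free medium is designed to expand proliferating epithelial cells, and on bare plastic it could favour an undifferentiated sheet with little mucin. Goblet cells might also remain in the explant and be lost when it is lifted. The pilot answers both concerns, because clearly stained cells are present in the outgrowth from all six donors, in the intended medium, on the intended surface and on the intended day.

Mistaken identity is another possibility, since PAS also stains glycogen, which cultured epithelium can accumulate. However, MUC5AC staining in separate chambers independently supports the presence of goblet cells, while the isotype controls and conjunctival sections make a staining artefact unlikely. This does not prove that every PAS-positive cell contains MUC5AC, but a counting exercise hardly requires that, so diastase digestion or double staining would be unlikely to change the decision. Coded scoring and agreement between replicates also weigh against wishful reading or one lucky slide.

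The cultures may not reproduce the goblet cell density or secretory behaviour of living conjunctiva. That would matter in a physiological experiment, whereas students need only recognisable cells, and scattered ones are easier to count than crowded ones. Storage seems a small risk as well, because the cells are fixed and mounted PAS preparations keep well.

She can reasonably conclude that the cultures are suitable for the class. She should prepare the teaching slides as planned, fixing on day 14, staining as in the pilot and keeping them at 4 °C.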